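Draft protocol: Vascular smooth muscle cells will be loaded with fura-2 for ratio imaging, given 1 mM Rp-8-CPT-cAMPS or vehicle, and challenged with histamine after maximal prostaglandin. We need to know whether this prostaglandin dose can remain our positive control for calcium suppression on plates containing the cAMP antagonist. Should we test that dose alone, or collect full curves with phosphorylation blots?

Comments: Modest differences in dye loading need not worry you, since ratio imaging largely cancels them.

Testing only at full stimulation can hide inhibition, because a fraction of normal activity may support the entire response. That may well happen here: this antagonist partly reduces receptor-evoked phosphorylation while sparing maximal calcium suppression, probably because a small kinase pool suffices.

It would mislead you only if you claimed that signalling was intact. You need to know whether this dose still suppresses calcium, and neither weaker bands nor a shifted midpoint could change that answer. Take the first option.

1. Pretreat sister wells with antagonist or vehicle.
2. Record histamine responses with and without maximal prostaglandin.
3. Keep the control if suppression is comparable across independent cultures.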